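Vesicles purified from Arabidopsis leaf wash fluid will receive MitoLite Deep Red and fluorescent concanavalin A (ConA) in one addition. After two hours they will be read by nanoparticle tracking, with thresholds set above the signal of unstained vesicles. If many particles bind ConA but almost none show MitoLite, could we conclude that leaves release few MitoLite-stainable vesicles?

Chlorophyll fluorescence is the obvious concern, but the thresholds allow for it. The weakness is that a negative would come from a probe used only in another's presence. Probes with unrelated targets can still shield or dim each other, making something present look absent.

Simultaneous ConA can nearly extinguish MitoLite detection in other vesicles, by an unconfirmed route. It may do so in these, so the conclusion would be unsafe without the following changes.

1. Stain with MitoLite first, using 1 µL per 10 µL of vesicles at about 1 × 10¹⁰ particles/mL. Try one hour, dark and at room temperature.
2. Add 1 µL of ConA without washing, and dilute to 1 mL at two hours.
3. Run matched single-stained and simultaneously stained aliquots.
4. Compare each channel's positive fraction with its single stain's, and call MitoLite-stainable vesicles scarce only if they are also scarce with MitoLite alone.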